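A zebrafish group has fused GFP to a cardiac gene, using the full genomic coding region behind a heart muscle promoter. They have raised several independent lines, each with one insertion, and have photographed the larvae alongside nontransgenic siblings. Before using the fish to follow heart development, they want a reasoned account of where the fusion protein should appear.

Reading the pattern off the promoter is customary, but it ignores enhancers in retained introns. Worm germline constructs, for instance, can also be expressed in intestine, possibly through intronic GATA-factor sites.

Because any retained enhancer might add a tissue, the prediction must be heart plus candidates suggested by scanning the introns. Because each tissue's brightness is tag plus autofluorescence, glow in gut or yolk needs testing. Image whole larvae and subtract the mean of age-matched nontransgenic siblings imaged identically. A GFP-specific remainder exceeding sibling variation across independent lines is probably real.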